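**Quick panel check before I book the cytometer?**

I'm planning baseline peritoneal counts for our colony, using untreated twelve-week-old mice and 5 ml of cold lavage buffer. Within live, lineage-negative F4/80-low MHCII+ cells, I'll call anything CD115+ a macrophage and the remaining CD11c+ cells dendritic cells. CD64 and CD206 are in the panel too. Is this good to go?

**Best answer**

Look at "anything CD115+". You're assuming that a label belongs to just one cell type, but exclusivity only extends as far as someone has checked. Beyond that, other cells can slip into the tally. Worm researchers meet this with the rab-3 promoter, which is used to target neurons but can also become active in the intestine of older adults.

Your unintended targets are apparent dendritic cells that express CD115. Your colony's baseline would show a surplus of macrophages and a matching shortage of dendritic cells.

So, not yet. The CD115+ CD11c+ population contains both, and your backup markers won't rescue it: CD64 doesn't resolve it, and CD206 is incomplete. Add intracellular RELMα after surface staining, fixation and permeabilisation. Draw its gate from a fluorescence-minus-one tube treated the same way. Leave your single-positive assignments alone, but divide the double positives into RELMα+ macrophages and RELMα− dendritic cells. Do that for every mouse, rather than applying one correction to the colony.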